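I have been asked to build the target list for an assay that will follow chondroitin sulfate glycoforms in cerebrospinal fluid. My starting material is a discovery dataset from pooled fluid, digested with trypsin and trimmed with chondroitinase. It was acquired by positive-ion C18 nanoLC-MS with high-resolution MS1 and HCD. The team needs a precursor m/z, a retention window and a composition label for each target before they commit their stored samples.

Every label depends on a sulfate count, and a wrong one would follow us through the whole project. My first thought is that I need a negative-mode discovery run before I can trust any count. That confuses two stages, though. HCD removes sulfate extensively, whereas gentle ionization appears to remove little. The survey scans I already have should hold the totals, and a negative run would identify the peptides poorly. If I built compositions from fragments, I would end up targeting masses that are too light.

First I will search serine modifications of 993.2809 + 379.1115k + 79.9568s, with k disaccharides beyond the hexasaccharide and s from zero to k + 3. I will allow semitryptic peptides and neutral loss of the whole glycan, using 5 ppm for precursors and 20 ppm for fragments. Longer chains I can follow manually by their mass increments.

Next I will keep only spectra with at least three b/y ions, the bare peptide or linker ladder, and m/z 362.11. Seeing 380.12 too supports eight or more sugars.

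Then I will take each neutral monoisotopic precursor mass M, remove adducts and other modifications, and solve s = (M − peptide − 993.2809 − 379.1115k)/79.9568. An integer must fit within 10 ppm. That tolerance cannot exclude phosphate, so I will distinguish fragments at peptide + 212.0086 Da, for phosphoxylose, from peptide + 211.9991 Da, for sulfated xylose.

Before listing anything, I will overlay traces one sulfate apart. A lighter species with its own peak earns an entry, while one that exactly shadows a heavier species gets flagged. Any bikunin or decorin should carry about one sulfate per GalNAc near the linker. These checks matter because the evidence covers one setup, with no direct polarity comparison. Substantial loss would mean treating counts as minimums and reacquiring with a softer source.

Finally, I will list each intact precursor at its observed m/z and retention time, labelled with total sulfates and no positions.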